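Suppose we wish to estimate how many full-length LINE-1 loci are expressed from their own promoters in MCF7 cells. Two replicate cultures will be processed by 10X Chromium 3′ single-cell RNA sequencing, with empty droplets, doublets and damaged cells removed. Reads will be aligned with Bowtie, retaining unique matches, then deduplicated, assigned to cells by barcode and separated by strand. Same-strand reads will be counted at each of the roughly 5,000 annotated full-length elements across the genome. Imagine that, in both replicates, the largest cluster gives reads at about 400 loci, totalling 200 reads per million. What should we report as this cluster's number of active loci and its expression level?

It is tempting to report 400 active loci at 200 reads per million. However, many LINE-1 elements lie within introns or downstream of genes, where host transcripts produce same-strand reads, helped by oligo-dT priming on their A-rich tails. Unique alignment shows where a read came from, but 3′ sequencing cannot show where its transcript began. Such passive transcription can easily dominate and would recur in both replicates. Meanwhile, unique mapping misses many young, active copies.

Neither figure can therefore be reported as promoter-driven expression, and 400 is probably a large overcount. Call them loci with detectable reads, and count as active only those validated by 5′-end or full-length RNA sequencing.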